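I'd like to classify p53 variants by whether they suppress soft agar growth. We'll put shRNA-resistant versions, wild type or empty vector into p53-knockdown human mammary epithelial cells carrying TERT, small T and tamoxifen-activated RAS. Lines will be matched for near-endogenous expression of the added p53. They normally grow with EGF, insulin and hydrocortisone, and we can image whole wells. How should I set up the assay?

Most people would worry about overexpression artifacts, but your matching at near-endogenous levels addresses that.

I would think about testing a protective function in a medium optimized for growth. Working and broken machinery can perform alike when little is asked of them. Cells short of the export protein SEC23A move light cargo loads almost normally, probably because a relative covers for it, and only lag clearly under heavy loads.

Your complete medium may likewise ask too little of p53. Wild-type rescue could then resemble empty vector, leaving functional variants looking inactive.

In these cells, continuous EGF, insulin and hydrocortisone can allow many colonies even with intact p53, probably by removing the stress that engages it. Withholding all three for the first three days lowers that background and brings out the dependence.

Expand without inducer, wash in supplement-free medium, and plate in 0.35% agar over a 0.6% base. Put inducer, but none of the three supplements, in both layers and the overlay. Restore them on day 3, feed with fresh inducer every two to three days, and count at about three weeks. Since added-back p53 may behave differently, confirm that this schedule separates wild type from empty vector before scoring variants.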